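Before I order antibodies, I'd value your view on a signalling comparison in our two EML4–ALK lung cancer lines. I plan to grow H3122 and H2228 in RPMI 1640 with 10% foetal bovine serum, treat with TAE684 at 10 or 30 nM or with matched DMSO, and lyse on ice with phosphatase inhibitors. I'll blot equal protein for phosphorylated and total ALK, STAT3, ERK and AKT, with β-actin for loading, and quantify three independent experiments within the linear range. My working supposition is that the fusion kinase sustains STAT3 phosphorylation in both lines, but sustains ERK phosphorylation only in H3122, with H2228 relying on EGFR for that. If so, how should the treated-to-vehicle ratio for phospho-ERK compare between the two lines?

The dose catches my eye first, because TAE684 can inhibit other kinases, including IGF1R. Could that distort the comparison? It would have to suppress EGFR or another input to ERK appreciably, but 10–30 nM is around the range for cellular ALK inhibition, and broader signalling effects generally need more. So I wouldn't expect that to change the pattern.

On your supposition, the treated-to-vehicle ratio for phospho-ERK, normalised to total ERK, should be well below 1 in H3122, probably lower at 30 nM, and near 1 in H2228, where EGFR keeps driving it. Phospho-ALK and phospho-STAT3 should fall in both, confirming that the drug is working in H2228 too.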